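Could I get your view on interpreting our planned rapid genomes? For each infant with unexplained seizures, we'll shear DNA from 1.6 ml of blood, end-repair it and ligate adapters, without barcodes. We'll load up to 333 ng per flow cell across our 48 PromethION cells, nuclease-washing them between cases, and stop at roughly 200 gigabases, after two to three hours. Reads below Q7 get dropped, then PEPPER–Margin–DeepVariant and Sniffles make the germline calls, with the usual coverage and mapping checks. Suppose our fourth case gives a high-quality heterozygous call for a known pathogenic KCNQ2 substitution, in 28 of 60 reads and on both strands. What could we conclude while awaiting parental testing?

On its face, this is a real heterozygous variant and a likely diagnosis. Twenty-eight of 60 reads is 47%, just what a germline heterozygote should give, and support on both strands with a high quality score makes a nanopore sequencing error very unlikely.

The thing I'd pause over is that this is the fourth case on washed flow cells, and without barcodes any leftover reads would be assigned to this baby. Could an earlier infant's DNA produce the call? A nuclease wash typically leaves roughly a tenth of a percent of the previous library, and you then load fresh DNA on top. Even allowing a pessimistic 1% of reads, that is about 0.6 reads at a site covered 60 times, and only half of those would carry a heterozygous allele. To get 28, an earlier patient would have to carry this very variant and supply nearly all of the present run. A failed wash on a few of the 48 cells would come nowhere close. Carryover could matter if you were chasing mosaicism in one or two reads, but it cannot reasonably explain this call.

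So the straightforward reading holds. The infant is heterozygous for a known pathogenic KCNQ2 variant, and with a compatible seizure onset and EEG, you can give the team a provisional molecular diagnosis of KCNQ2-related epilepsy now. It can inform treatment straight away, since sodium channel blockers such as carbamazepine or phenytoin often work well with loss-of-function variants. What is known about this particular substitution will guide that choice and help distinguish self-limited neonatal epilepsy from developmental and epileptic encephalopathy.

Parental testing will show whether it is inherited or apparently de novo, which refines prognosis and recurrence counselling. That and your routine clinical confirmation can proceed while the team acts on the result.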